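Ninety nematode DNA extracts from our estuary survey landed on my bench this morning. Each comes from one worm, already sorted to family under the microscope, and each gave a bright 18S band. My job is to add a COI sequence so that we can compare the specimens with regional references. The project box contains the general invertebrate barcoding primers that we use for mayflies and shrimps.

These primers earned their reputation here on arthropods, and nematode COI often differs at their binding sites. Bright 18S bands therefore cannot promise barcodes. Instead of making one pair more degenerate, I will align regional references by lineage and design a short, informative amplicon for each, with closely matched 3′ ends. I will pool the pairs, initially at 0.2 µM per primer, and sequence the purified products. References are patchy and this pool is untested, so I will first compare it with the old pair on every family.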